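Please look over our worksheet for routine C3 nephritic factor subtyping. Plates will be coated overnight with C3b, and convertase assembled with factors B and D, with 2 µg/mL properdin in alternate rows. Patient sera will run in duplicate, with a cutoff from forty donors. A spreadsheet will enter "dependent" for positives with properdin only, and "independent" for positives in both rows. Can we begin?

Look at the information your spreadsheet discards. It reduces two measurements to two ticks, then translates matching ticks into "makes no difference". Any effect too small to carry a sample across the cutoff vanishes, and testing at a low dose makes that more likely.

There is a third kind of nephritic factor, which stabilizes convertase in serum only when properdin is blocked. Your properdin concentration is below the circulating one, and most of these inhibited antibodies will get both ticks. The spreadsheet will report them as independent, however good your duplicates are.

Change the worksheet before starting, because positivity in both rows cannot establish independence. Have the subtype field draw on a rabbit erythrocyte stabilization assay, run with and without Salp20 at 6.25 µg/mL of undiluted serum to inhibit properdin. Enter "independent" for activity in both conditions, "inhibited" for activity only with Salp20, and "dependent" for activity only without it. Replace the alternate rows with a supporting properdin series of zero, 0.5, 1, 2 and 4 µg/mL, preferably extending higher, and retain the numerical signals. Until the functional result arrives, leave the subtype undetermined.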